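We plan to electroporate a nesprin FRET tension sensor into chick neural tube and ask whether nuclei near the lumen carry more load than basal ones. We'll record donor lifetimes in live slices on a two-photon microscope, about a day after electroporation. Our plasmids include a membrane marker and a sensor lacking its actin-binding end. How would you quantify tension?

Before choosing a zero, consider that removing part of a protein is an intervention. When preparing a control nudges the measurement the way the real effect does, the gap narrows, and it can even change sign. In cultures infected with Chlamydia, merely replacing the medium lowers certain histone marks, possibly by resupplying enzyme cofactors, which leaves a test compound less to lower.

Your deletion could likewise mimic load, which lengthens donor lifetime. Truncated controls normally read shorter than their sensors, but those for nesprin-2G and NEMP1 read longer in mouse limb buds, for unproven reasons. In chick that is only a suspicion, though if it holds, loaded nuclei could appear compressed.

Settle it by comparing the two constructs' means, alongside a donor-only reference that should exceed both. Accept the deletion as a baseline only if it localises like the sensor, reads the same apically and basally, has the shorter lifetime, and is approached by the sensor under Rho-kinase inhibition. Partial movement is enough. Either way, report the apical–basal difference within the full-length sensor, embryo by embryo.

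When fitting, pool the whole field first to find the fast component, which is probably autofluorescence. Lock its lifetime in the single-nucleus fits, and keep it out of the value you report.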